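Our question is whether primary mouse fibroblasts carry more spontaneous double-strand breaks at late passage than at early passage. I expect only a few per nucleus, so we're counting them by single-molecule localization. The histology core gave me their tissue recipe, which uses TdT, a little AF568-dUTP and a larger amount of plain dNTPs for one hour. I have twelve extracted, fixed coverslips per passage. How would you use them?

With so few breaks, you cannot afford a recipe that leaves ends unmarked. Plain dNTPs probably win the competition for TdT, building some tails entirely without dye, and an hour gives the slower fluorescent nucleotide little opportunity.

Make your starting condition 50 µM AF568-dUTP to 10 µM combined dNTPs, incubated for 12 hours at 37 °C. Allow about 100 µL of buffered mix, including about 4 µL of kit enzyme, per coverslip, and keep the chamber wet and light-tight. Finish with three PBS washes and a half-hour block.

Before spending your twelve, prepare extra coverslips given 200 ng/mL neocarzinostatin for an hour. Bracket the time and dNTP level on these, since the recipe reflects just one group's qualitative experience. Pick a setting where counts above background stop rising and the enzyme-free control stays quiet. Their chance-corrected Ku overlap should exceed that of untreated cells.

Then label both passages together, each with no-TdT controls. Replication sites give signal even without treatment, so compare cells at matching cell-cycle stages and report detected clusters.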